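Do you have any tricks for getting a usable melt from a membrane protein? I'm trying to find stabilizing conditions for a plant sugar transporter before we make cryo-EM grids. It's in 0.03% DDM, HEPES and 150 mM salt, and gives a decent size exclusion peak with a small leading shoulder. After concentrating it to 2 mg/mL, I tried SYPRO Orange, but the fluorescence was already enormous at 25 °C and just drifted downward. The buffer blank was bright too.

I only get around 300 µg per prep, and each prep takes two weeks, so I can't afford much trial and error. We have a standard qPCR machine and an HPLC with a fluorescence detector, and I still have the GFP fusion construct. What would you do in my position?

I'd switch to FSEC-TS: heat the GFP fusion, then measure the surviving monodisperse peak by fluorescence size exclusion on your HPLC. It needs a microgram or less per injection and even works on crude solubilized membranes. SYPRO Orange lights up in DDM micelles, so your failed melt doesn't mean the protein is bad.

1. Solubilize membranes in 1% DDM for an hour at 4 °C and ultracentrifuge, or dilute purified fusion to about 5 µg/mL in your current buffer.
2. Heat 100 µL aliquots for 10 minutes at 25 to 65 °C in 5 °C steps, keeping one on ice. GFP itself starts failing above about 70 °C.
3. Chill, spin hard (ideally 100,000 g for 20 minutes), and inject onto a Superose 6 or Superdex 200 in your DDM buffer. Excite at 488 nm and detect at 512 nm.
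4. Plot main peak height against temperature to find the apparent Tm.
5. Screen in duplicate about 5 °C above that Tm, with heated and unheated controls. Run full curves only on conditions that rescue the peak.

I'd first try DDM with cholesteryl hemisuccinate (10:1 by weight), LMNG, GDN, the transported sugar at 10 to 100 mM, and pH 5.5 to 8, then combine the winners. Include a nontransported sugar to distinguish binding from general stabilization. Compare detergents by solubilizing directly in each, since leftover DDM blurs the differences.

If HPLC time is limiting, CPM dye works in detergent with a few micrograms per well, but needs buried cysteines, thiol-free buffer and excitation near 385 nm, which most qPCR machines lack. Borrowed nanoDSF is easier, using about 2 to 5 µg of GFP-free protein per capillary.

Before making grids, concentrate some protein in the winning condition, leave it overnight at 4 °C, and check by tryptophan fluorescence that the leading shoulder hasn't grown. Use a 100 kDa concentrator if it retains your protein, because smaller cutoffs accumulate empty micelles that spoil image contrast.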